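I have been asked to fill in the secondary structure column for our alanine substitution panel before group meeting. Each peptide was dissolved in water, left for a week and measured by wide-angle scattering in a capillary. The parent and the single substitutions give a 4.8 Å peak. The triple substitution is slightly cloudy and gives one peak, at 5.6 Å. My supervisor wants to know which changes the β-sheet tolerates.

Entering "sheet lost" for the triple variant could blame alanine for destroying a structure it merely repacked. Fibrils can keep their β-strands yet show no 4.8 Å reflection, and 5.6 Å could be close sheet stacking, even though I learned 8–12 Å. For now I will enter "different packing, β-sheets not excluded." Next I will run infrared on trifluoroacetate-free, week-old material in D₂O, matching concentration, acidity and counterion. A strong, narrow band around 1620 cm⁻¹, plus fibrils in cryo-electron micrographs, would make it a β-sheet former. Without that band, I will consider other conformations.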